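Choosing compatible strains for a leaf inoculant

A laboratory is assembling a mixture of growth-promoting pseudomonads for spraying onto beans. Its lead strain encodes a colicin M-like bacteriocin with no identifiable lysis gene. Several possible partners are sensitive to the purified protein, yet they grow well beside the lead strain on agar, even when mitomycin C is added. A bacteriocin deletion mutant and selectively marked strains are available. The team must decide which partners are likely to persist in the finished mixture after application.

Compatibility can only be judged under conditions that let the bacteriocin escape. Mitomycin C may raise expression while the protein remains inside the cells, making a vulnerable partner look safe. Drying, which is routine on leaves, can release the protein, probably from dying producers. Suppression then emerges as survivors regrow. Each candidate should therefore pass through growth, drying and regrowth together with the lead strain.

1. Wash overnight cultures and adjust them to OD600 0.01. Combine each candidate 1:1 with the lead strain and, separately, with the mutant.
2. Place 6 mm filter paper discs on King's B overlaid with 0.5% agar containing 1 mM CaCl₂. Apply 5 µL per disc and incubate for 16 hours at 28°C.
3. Transfer the discs to an empty, uncovered dish within a sealed container of saturated MgCl₂, which gives about 33% relative humidity. Leave them for 4 hours at room temperature. Retain undried controls for every mixture.
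4. Lay the discs on fresh calcium overlay plates without rinsing. Continue at 28°C until 48 hours after spotting.
5. Count both strains selectively, including spare discs harvested immediately before and after drying.
6. Calculate suppression as log10(candidate CFU with mutant / candidate CFU with lead strain). A value of 1 means a tenfold reduction. The mutant comparison is essential because drying is itself lethal.

Producer counts should drop about 100-fold on drying, and producer and mutant should rebound equally. If mortality is very different, adjust the drying time first.

Favour partners whose suppression stays near zero after regrowth. If every candidate passes, confirm release by immunoblotting cell-free washes of dried and undried discs for tagged bacteriocin. Transcript measurements cannot substitute for this.

The method rests on one syringacin M strain pair, and drying may also concentrate the protein or increase its uptake. Confirm the chosen combination on plants exposed to wet and dry periods.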